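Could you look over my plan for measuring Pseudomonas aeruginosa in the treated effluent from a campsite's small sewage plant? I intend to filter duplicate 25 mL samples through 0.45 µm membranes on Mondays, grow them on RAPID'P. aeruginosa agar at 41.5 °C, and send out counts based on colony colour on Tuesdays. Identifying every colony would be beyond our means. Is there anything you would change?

Move the report to Wednesday and use the extra day to test regrowth.

Incubate the membranes for 21 ± 3 hours at 41.5 ± 1 °C. On Tuesday, pick brown and brown-tinged colonies along with blue and green ones, since most P. aeruginosa from treated effluent look brownish on this agar. Streak them directly on the same medium, no more than eight per plate, and incubate identically.

On Wednesday, multiply the number growing from each membrane by four for a count per 100 mL. Roughly a quarter of effluent picks fail, and hardly any of those are P. aeruginosa. Other organisms make up about a third of Tuesday's count but only around a tenth of Wednesday's.

The scientist writes back: "Why would they grow the first time and then stop? Don't we need to know that before trusting this?"

The expert replies: "The membrane might shield them from the selective agents, or nearby bacteria might feed them, but both are guesses. Either way, the colonies that fail are almost all other organisms, and that is all the screen relies on. Restreak from your first sample onward."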